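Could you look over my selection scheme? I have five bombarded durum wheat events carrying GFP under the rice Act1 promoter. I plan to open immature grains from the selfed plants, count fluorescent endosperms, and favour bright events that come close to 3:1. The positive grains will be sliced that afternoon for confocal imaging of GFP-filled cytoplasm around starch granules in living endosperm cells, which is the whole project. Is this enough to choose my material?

Yes, it is. Endosperm scores can mislead when bombarded wheat is being chosen for expression in the plant, because a fluorescent grain can produce a dark seedling. Your images will come from the endosperm itself, so you are already scoring the tissue that has to express.

Set the background with wild-type grains of the same age, count each event separately, and read 3:1 as consistent with one locus expressing in endosperm. Then take the clearly fluorescent grains from your bright events and slice them as planned.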